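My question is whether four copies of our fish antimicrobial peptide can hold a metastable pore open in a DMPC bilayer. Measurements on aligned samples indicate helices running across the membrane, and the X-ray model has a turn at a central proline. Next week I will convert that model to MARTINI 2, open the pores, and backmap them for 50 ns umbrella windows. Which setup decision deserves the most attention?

Assign one continuous helix in MARTINI 2, proline included, to match your membrane measurements. Retaining the X-ray turn lets chains fold into a U inside the pore and stay there far longer than 50 ns. That can raise the free energy by tens of kJ/mol and erase the metastable minimum you are seeking, with no sign of poor convergence. The proline can still kink once the model is atomistic.

Reports from different labs disagree, so check how many chains actually cross the bilayer, both in your coarse-grained frames and after sampling.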